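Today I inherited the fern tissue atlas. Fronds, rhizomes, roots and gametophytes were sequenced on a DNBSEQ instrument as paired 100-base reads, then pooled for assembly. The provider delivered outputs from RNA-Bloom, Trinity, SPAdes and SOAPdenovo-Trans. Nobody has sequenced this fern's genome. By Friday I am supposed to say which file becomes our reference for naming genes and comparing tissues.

Most people would run RSEM-EVAL and take the top scorer, trusting its size penalty to deal with bloat. I cannot rely on that. It mainly follows completeness, so an assembly with about twice the redundancy can score almost as well as a leaner one with more full-length genes. Misassemblies can get through too. TransRate prefers correctness and low duplication but forgives fragmentation, and it could nearly reverse the order. These preferences belong to the scores, so a different short-read instrument does not remove them. Using either alone would largely fix my answer in advance.

Here is what I will do.

1. I will apply a 200-base minimum to all four files and run both scores with the same pooled reads. Experience varies between labs and comes mainly from model species, so I need to see whether the fern rankings actually diverge.
2. I will run BUSCO with one plant lineage set, keeping single-copy, duplicated, fragmented and missing fractions apart.
3. I will assess redundancy from duplicated BUSCOs and TransRate's fraction of uncovered bases. Paralogs and tissue-specific isoforms also add duplicates, so I will compare the files with one another.
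4. I will assess full-length recovery from complete BUSCOs and known plant proteins almost wholly spanned by a single contig. Adding coverage across contigs would conceal broken genes.
5. If the scores conflict, those last two measurements decide. For an atlas, I will eliminate plainly fragmented or incomplete files, then take the least redundant of the similarly complete ones.
6. If all the survivors are bloated, I will cluster them and measure everything again. Fewer duplicates with complete genes retained counts as success, even with a poorer RSEM-EVAL score.
7. I will examine contigs that hit unrelated proteins, since lean assemblies can still hold chimeras.

Friday's note will give both scores and explain what I traded away.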